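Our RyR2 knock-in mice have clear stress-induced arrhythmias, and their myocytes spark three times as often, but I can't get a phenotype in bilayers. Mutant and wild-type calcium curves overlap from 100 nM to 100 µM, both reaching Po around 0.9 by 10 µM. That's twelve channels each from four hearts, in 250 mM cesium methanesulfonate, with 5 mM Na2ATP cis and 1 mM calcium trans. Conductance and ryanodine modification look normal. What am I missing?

My best bet is that your conditions mask the defect, since 5 mM ATP without magnesium strongly activates RyR2. I'd try these in order:

1. Add about 1 mM free Mg2+ cis (roughly 6 mM total), recalculate free calcium, and repeat from 100 nM to 10 µM. Weakened magnesium inhibition would be invisible at present.
2. Vary luminal calcium from 0.1 to 2 mM at diastolic cis calcium, since 1 mM alone could miss a shifted threshold.
3. Mimic stress with PKA, CaMKII or isoproterenol-treated hearts.
4. Add back 100 nM calmodulin and FKBP12.6, which can be lost during isolation.

Tritiated ryanodine binding screens the cytosolic conditions faster than bilayers. If nothing separates them, compare sparks in permeabilized myocytes at matched SR load.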